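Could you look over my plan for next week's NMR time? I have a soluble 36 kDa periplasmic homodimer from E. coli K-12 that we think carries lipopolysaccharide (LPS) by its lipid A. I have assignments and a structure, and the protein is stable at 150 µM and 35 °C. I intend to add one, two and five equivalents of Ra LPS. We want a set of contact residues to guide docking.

The most important change is to replace Ra with smooth LPS. Ra contains lipid A, but rough LPS is poorly soluble, so five equivalents on paper may leave your dimer nearly unoccupied. Detergent does not reliably fix that. The O-antigen on smooth LPS improves dispersal even if it plays no part in recognition.

1. Obtain smooth LPS cleaned of protein, nucleic acid and capsular polysaccharide. Ordinary K-12 lacks O-antigen, so you need another source.
2. Match both components in detergent-free buffer. Try 50 mM phosphate, pH 8, with 150 mM NaCl at your 35 °C.
3. Record an LPS-free reference. At this size, consider deuteration, TROSY and methyl labelling.
4. Start at 0.1 mg/mL, and divide each intensity by its reference before every increase. Whole domains can fade at 0.2–0.5 mg/mL, probably through micelle binding. Such loss does not define a site, and lowering the dose may not recover shifts.
5. If intensities are steady, proceed to about 0.8 mg/mL, extending towards 2 mg/mL for weak responses. Expect no saturation, and do not extract a Kd from the amount added.
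6. Combine amide shifts as √(ΔδH² + (0.14ΔδN)²). Select those above twice the standard deviation, which may mean just 0.02 ppm, and record disappearing peaks separately.
7. Plot perturbed amides and methyls on the complete dimer. They should cluster, possibly between subunits.
8. If you can, add unlabelled protein to carbon-13-labelled LPS. A new upfield acyl methyl signal with unchanged O-antigen signals supports lipid A binding and lets you dock without the O-antigen.

This approach is grounded in a single transport system and serotype, with commercial preparations untested there, so take the last two checks seriously. Your shifts will restrict docking to a region, but they will not establish the exact pose.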